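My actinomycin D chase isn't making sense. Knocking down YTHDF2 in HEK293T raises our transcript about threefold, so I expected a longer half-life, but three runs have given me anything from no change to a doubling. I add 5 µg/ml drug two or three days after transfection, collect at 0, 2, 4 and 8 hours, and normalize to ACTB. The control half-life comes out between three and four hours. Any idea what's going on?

My best bet is variable knockdown, since you start on different days. In order, I'd consider these causes:

- YTHDF2 depletion differs between runs. Fix the timing at 72 hours, match confluence, and blot a parallel well.
- The chase is too sparse. A doubled half-life barely gives one halving in eight hours, so add 1 and 6 hours and use triplicate wells.
- ACTB is drifting. Check its raw Cts, normalize to a spike-in added at lysis, and confirm shutoff with MYC.

First compare your existing time-zero samples. If the threefold rise varies with the half-life, suspect knockdown. If it's constant, measure pre-mRNA with intronic primers, since increased transcription could contribute. Should the scatter persist, use a 4sU pulse-chase, which avoids blocking transcription.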